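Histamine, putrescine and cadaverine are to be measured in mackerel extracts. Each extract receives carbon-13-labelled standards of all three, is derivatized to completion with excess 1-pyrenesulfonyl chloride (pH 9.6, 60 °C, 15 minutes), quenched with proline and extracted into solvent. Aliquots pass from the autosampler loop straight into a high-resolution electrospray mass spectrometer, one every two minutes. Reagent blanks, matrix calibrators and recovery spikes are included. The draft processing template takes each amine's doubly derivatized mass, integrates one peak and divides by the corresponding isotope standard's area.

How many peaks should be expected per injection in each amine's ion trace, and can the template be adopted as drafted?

With the loop feeding the source directly, each ion trace records intensity at a selected mass as one plug of sample passes. There is no column to give different compounds different arrival times. The three amines, their standards and everything else in the aliquot arrive together, so the peak's shape reflects dispersion in the tubing.

For its area to represent an amine's amount, that amine must be converted consistently to the selected derivative, and its response must track the standard's. Putrescine and cadaverine each have two primary amino groups. Histamine has one primary amino group and an imidazole ring that can also be sulfonylated, so the doubly derivatized mass is sensible for all three. Reaction at alternative ring nitrogens could give histamine positional isomers, which might split on a column. Here they would share both mass and arrival time and be summed in one peak, as would those of its standard.

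Incomplete reaction would divert material to a different mass, but derivatization is stated to be complete, and the standards are added beforehand, so they also follow extraction losses and any decomposition. Proline consumes the leftover reagent, and its product has a different mass. That product and the fish matrix may suppress ionization, but each carbon-13 standard experiences the same suppression at the same moment as its analyte, preserving the ratio.

The remaining assumption is that the selected mass belongs to the intended compound. High resolution cannot separate true isomers, but an interferent would need essentially the same exact mass after derivatization and enough abundance to matter, and nothing here points to one. The blanks expose reagent background, while the matrix calibrators and recovery spikes test the response, including curvature from natural isotopes overlapping the standard. I see no reason to add a separation or rules for summing several peaks.

Expect one peak per injection in each amine's trace, coincident with its isotope standard, and adopt the template as drafted.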